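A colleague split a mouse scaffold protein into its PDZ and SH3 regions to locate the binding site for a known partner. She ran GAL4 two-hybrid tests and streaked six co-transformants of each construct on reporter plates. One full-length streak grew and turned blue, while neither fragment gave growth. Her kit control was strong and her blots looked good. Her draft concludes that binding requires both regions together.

The conclusion rests on two negatives that are inconclusive. Zero of six is compatible, at 95% confidence, with a responding fraction as high as 39%, and real binders can activate reporters in only about 5–20% of colonies. Her lone full-length responder hints at this behaviour, although too little is known to say how widespread it is. Neither the kit control nor the blots would expose it.

She should establish the full-length frequency by patching 100 colonies one by one, then expect to do the same for each fragment and both empty-vector controls. Pooling would erase the number she needs. Each colony belongs on a plasmid-selection plate and on a reporter plate additionally lacking histidine and adenine, with X-α-Gal. After three to five days, she should divide blue, growing patches by viable patches.

Six in 100 against a control with none in 100 would give a two-sided Fisher's exact P near 0.03. Such an excess needs a second transformation and a pull-down. A fragment with no responders should be described as "not detected", with an upper bound of about 3/n.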